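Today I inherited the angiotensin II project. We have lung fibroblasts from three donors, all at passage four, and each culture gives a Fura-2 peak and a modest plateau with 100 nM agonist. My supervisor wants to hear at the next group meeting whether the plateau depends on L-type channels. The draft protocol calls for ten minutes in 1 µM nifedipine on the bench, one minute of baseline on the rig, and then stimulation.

The weak point is those ten minutes on the bench. Nifedipine at this concentration can push up Ca²⁺ in lung fibroblasts, so the draft's baseline might already be a drug response. Unless the two signals add, whatever the baseline gains comes straight off my calculated plateau. Even a rise that had faded might leave the stores depleted. Support for this effect is narrow, and my donors may differ, so I'll check all three.

My first session will ask whether there are channels to block. I'll make 50 mM KCl buffer by taking out the equivalent NaCl, perfuse it, and finish with angiotensin II as the positive control. Cultures that answer only to angiotensin probably have no L-type contribution.

For cultures that pass, the second session brings the pretreatment under the camera. Fresh coverslips get two minutes of ordinary buffer and ten of nifedipine or matched DMSO, all in one recording. Ultraviolet destroys the drug, so the reservoir stays covered and exposures stay short, at one pair every ten seconds.

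After background correction, I'll plot each cell's 340/380 ratio minus its own pre-drug average. I'm looking for anything beyond the noise and the DMSO traces, and noting its size and duration. A true increase should brighten the 340 nm image and dim the 380 nm image.

That plot decides the rest. If nifedipine moves Ca²⁺ upward, a changed plateau tells me nothing dependable about L-type channels, and arithmetic cannot reverse disturbed signalling. I would try diltiazem, again alone first. If nothing moves, angiotensin goes on with nifedipine still flowing, and I'll compare peaks and plateaus with that day's DMSO runs, using one value per coverslip within each donor.

To say yes at the meeting, I need potassium-evoked entry and an otherwise silent blocker that cuts both this entry and the plateau. Failing that, I'll propose Ca²⁺ removal and add-back to pursue store-operated or TRP pathways.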